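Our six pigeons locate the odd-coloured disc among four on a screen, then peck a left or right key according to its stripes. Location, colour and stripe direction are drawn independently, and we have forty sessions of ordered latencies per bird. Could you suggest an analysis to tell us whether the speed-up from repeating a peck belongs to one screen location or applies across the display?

Estimate the repetition benefit at same and different locations for lags one to eight jointly. Priming that looks entirely local one trial back can appear elsewhere from older trials. Evidence for this is limited and comes from humans, so test it in your birds.

Then predict latency from summed past response matches (+0.5) and mismatches (−0.5), discounted by age. Compare three spatial weightings by AIC: equal everywhere, same location only, and declining with distance. Call the effect strictly local only if confidence intervals exclude meaningful transfer both at lag one and across prespecified older lags.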